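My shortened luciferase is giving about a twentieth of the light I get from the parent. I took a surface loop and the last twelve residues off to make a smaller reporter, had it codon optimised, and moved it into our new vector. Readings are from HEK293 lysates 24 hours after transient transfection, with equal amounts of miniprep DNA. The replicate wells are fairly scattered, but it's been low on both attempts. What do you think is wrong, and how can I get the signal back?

My best bet is the deletions, and if this is firefly luciferase I'd restore the C terminus first. It tolerates losing the last few residues, including the peroxisomal targeting signal, but activity falls steeply as the truncation approaches twelve. The loop is the next suspect, since surface loops can be needed for folding or catalysis, and the enzyme is already marginally stable at 37 °C.

The new vector comes next, because a weaker promoter or poor Kozak context could account for twentyfold by itself. Sequence the whole plasmid, checking the frame, the stop codon, the polyadenylation signal and any upstream start codons. Codon optimisation is less likely to be responsible, though it occasionally introduces cryptic splice sites.

Miniprep quality probably explains the scatter better than a loss seen twice. Use transfection-grade DNA checked on a gel, make one transfection mix per set of replicates, and normalise to a co-transfected luciferase with a different substrate, at about a twentieth of the DNA.

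The quickest way to separate these is to put the original parent coding sequence into the new vector and compare it with both existing plasmids. If it's dim too, fix the vector or return to the old one. If it's bright, the insert is at fault. Blot the same lysates with a polyclonal antibody or one against a shared tag. Normal protein levels with little light point to an inactive enzyme, while a faint band suggests instability or poor expression. A large relative recovery in cells shifted to 30 °C would favour a folding problem.

To save a round, also build the full-length, loop-only and tail-only versions with the optimised codons in the new vector. Keep whichever deletion is harmless, then try trimming just three to seven terminal residues or bridging the loop with a short flexible linker.

If size is the real goal, these cuts save very little, and I'd switch to NanoLuc at 19 kDa, provided you can use furimazine as the substrate.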